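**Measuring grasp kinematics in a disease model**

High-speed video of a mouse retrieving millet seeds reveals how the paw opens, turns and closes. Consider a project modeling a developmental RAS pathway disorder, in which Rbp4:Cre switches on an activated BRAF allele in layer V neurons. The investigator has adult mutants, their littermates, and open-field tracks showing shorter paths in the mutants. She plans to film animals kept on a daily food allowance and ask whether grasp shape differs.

Her first task is to check liver recombination and liver-to-body weight ratios, since this driver is also active there. When it activates MEK1, immediately downstream of BRAF, livers enlarge and ordinary food allowances can prove fatal. Whether BRAF behaves likewise needs its own test.

If the liver is affected, she should pilot a 2-4 hour fast, shortest first, before one daily 5-minute filming session. All animals otherwise eat freely and receive daily health checks. Shorter open-field paths cannot establish layer V dysfunction, because liver disease alone can make mice less active.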